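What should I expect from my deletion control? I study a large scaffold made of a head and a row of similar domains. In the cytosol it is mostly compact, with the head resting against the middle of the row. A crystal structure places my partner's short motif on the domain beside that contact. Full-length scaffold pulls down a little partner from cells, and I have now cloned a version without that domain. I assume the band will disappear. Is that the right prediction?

A pulldown band arises from every site the partner can reach. Below saturation, recovery roughly follows the sum, over all sites, of accessible fraction divided by dissociation constant. Your deletion removes one term, but it may also loosen the head and uncover similar domains. If those recognise the motif, I would predict a stronger band than wild-type, whose weak signal may reflect masking. The evidence for this explanation is thin, so don't predict a fold change.

Compare the constructs in at least three experiments, normalised to captured bait, with a tag-only control. Ratios become unstable when wild-type is near background.

For a dependable negative, change the motif's most buried hydrophobic residues to alanine. This should abolish binding at every site, including any gained binding. Also pull down the partner with short fragments covering the known domain, other candidates and a predicted non-binder.

If the deletion and other fragments bind, infer extra sites and keep your structure. Before claiming that the scaffold opened, test an independent activating mutation with and without the deletion.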